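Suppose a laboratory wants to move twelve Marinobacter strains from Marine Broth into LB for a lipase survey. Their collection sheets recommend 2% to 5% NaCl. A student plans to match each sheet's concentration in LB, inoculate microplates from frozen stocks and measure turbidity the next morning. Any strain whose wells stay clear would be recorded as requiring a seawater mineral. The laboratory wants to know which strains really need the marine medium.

**1. Would clear wells establish a mineral requirement?**

They would not. Even at equal NaCl, the two media can differ in total salinity, other sea salts, organic nutrients and pH. Among culture-collection Halomonas, about a fifth of strains fail in LB at their recommended NaCl, mostly those listed at 5% or less. Raising only the NaCl to 8% rescues about three quarters of those low-salt failures, although why they need more is unknown. That pattern is known for Halomonas, so in Marinobacter it is a reason to check salt before blaming minerals.

**2. How should the student run that check?**

The essential change is to include LB at 8% NaCl beside the recommended level. Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting any salt in a premix. Incubate at 28 °C or 37 °C, whichever is closer to the sheet's temperature, provided the strain tolerates it.

Preculture in each test medium, with Marine Broth as a viability control. Wait 14 days from frozen stock before scoring failure, because a morning reading misses slow starters. Where growth is poor or absent, try 20 g total NaCl per litre unless that level is already covered. Confirm growth by subculturing into the same medium at OD600 0.05 against a matching blank, and record base medium and NaCl together.

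**3. What should be done with strains that still fail?**

They may need a Marine Broth component, or may just revive poorly in LB. Wash cells from one growing Marine Broth culture, divide them among Marine Broth and LB at recommended, 2% and 8% NaCl, and follow them for up to 14 days. Adopt an LB that works. Keep the remaining strains in Marine Broth while testing sea salts, magnesium and pH separately. The student should record a mineral requirement only where adding that mineral restores growth.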